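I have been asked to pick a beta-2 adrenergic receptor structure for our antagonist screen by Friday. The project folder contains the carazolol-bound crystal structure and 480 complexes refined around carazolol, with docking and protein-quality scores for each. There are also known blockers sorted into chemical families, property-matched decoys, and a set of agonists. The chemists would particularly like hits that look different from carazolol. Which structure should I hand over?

These complexes come from repeatedly repositioning one ligand and letting the protein settle around it. Each pocket is therefore an imprint of one carazolol pose, and only the imprint goes into the screen. A carazolol flipped about its amine, or missing the aspartate salt bridge, might leave just the space another family needs. A faithful pose might leave a pocket that favors carazolol's relatives and loses to the crystal overall. So I must not filter by RMSD or required contacts. I need variety, followed by a test.

First I will cut to about 25 using normalized docking and protein-quality scores, summed with equal weights. For these and the crystal, I will build interaction fingerprints, with bits at each pocket residue for hydrophobic contact, aromatic contact, ionic contact of each sign, and strong and weak hydrogen bonds as donor or acceptor.

Next comes hierarchical clustering by Jaccard distance, 1 − (bits on in both / bits on in either). I will try 0.6 and move the cut along the dendrogram to get a handful of clusters. Each sends its best scorer forward, even if that is a lone, backwards pose. Spare computing time goes to the other members of small clusters.

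Holding some blockers back, I will dock blockers, decoys, and agonists into each candidate and the crystal three times, keeping each compound's best score. For blockers versus decoys, then versus agonists, I need the area A under true-positive rate against the square root of false-positive rate. I will report 100 × (A − 1/3)/(2/3), where zero means chance.

The chemists need family enrichment too, meaning the share of a family recovered divided by the share of the library taken, at 1%, 5%, and 10%. That shows whether a lead comes only from carazolol lookalikes. I will hand over whichever structure best covers their chemistry, even the crystal, after checking the withheld blockers. That check matters because this approach has only narrow, retrospective support. Winning would not make a strange pose physically real.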